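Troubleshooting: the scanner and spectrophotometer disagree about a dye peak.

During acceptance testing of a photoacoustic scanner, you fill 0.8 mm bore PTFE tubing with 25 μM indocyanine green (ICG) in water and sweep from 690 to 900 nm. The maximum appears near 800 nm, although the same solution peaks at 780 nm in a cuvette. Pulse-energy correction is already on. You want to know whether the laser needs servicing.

Suspect the tube first. Aqueous ICG adsorbs to PTFE and apparently aggregates there, shifting the peak roughly 20 nm to the red and making its two bands more nearly equal. Energy correction cannot undo a change in the dye.

Make copper sulfate and nickel sulfate solutions that match the dye's peak absorbance, and record all three cuvette spectra. Scan them together with a water blank in identical, evenly lit tubes.

Look at the cross-sections before drawing any regions. An ICG ring beside filled sulfate discs indicates dye on the wall. Rings in all three point toward detector bandwidth or reconstruction.

Outline each whole tube, wall included, and subtract background to get the mean signal S(λ). Calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance. Copper now agrees by construction, so judge the scanner by nickel. If nickel matches its cuvette curve and ICG does not, leave the wavelength axis alone and test another tube material.

The shift's size rests on limited evidence, so never subtract it as a fixed correction.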